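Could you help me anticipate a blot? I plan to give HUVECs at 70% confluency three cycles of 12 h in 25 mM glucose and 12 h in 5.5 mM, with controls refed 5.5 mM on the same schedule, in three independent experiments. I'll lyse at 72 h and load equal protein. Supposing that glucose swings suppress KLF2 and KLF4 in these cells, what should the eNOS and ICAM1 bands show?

KLF2 and KLF4 promote eNOS transcription and restrain NF-κB-driven adhesion molecule expression, so suppressing them should move the two proteins in opposite directions. The question is whether the procedure preserves that pattern.

Osmolality is one possible complication. Each switch adds or removes 19.5 mOsm/kg against roughly 290, a change of about 7%. Cells correct such small volume disturbances within minutes to tens of minutes, whereas each phase lasts 12 h, and strong hypertonic responses generally need something nearer 100 extra mOsm/kg. Osmotic stress is therefore unlikely to dominate or reverse the result. Matched mannitol cycling would matter only for a claim that the effect is specific to glucose.

Timing also deserves a check, because lysis follows 12 h in normal glucose. KLF transcripts can recover within hours, but eNOS protein turns over on a rough timescale of a day, and ICAM1 persists for many hours. Both bands should therefore retain much of the cumulative effect. As a rough illustration, halving average eNOS synthesis for 72 h with a 24 h half-life would leave about 55–60% of the control level, so disappearance of the band is not expected.

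The cycled cells should show a weaker eNOS band at about 135–140 kDa and a stronger, fairly broad ICAM1 band at about 90–110 kDa than the refed controls. Both changes will probably be moderate, with their size depending on how strongly KLF2 and KLF4 are suppressed.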